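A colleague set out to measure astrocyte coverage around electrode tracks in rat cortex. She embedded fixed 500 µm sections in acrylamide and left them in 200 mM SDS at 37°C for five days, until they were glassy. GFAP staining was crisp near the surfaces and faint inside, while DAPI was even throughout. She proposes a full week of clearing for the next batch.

A week would probably make matters worse. Antibody labeling in such sections generally peaks after one or two days of SDS and loses depth by three, likely from epitope damage that DAPI cannot reveal. Not every laboratory finds this, so she should test it on spare, uninjured cortex cleared for one, two and three days. After staining for 18–24 hours and imaging identically, she should subtract background plane by plane and locate where GFAP falls to half its peak. She should adopt the deepest-staining condition that stays bright, however cloudy it looks.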